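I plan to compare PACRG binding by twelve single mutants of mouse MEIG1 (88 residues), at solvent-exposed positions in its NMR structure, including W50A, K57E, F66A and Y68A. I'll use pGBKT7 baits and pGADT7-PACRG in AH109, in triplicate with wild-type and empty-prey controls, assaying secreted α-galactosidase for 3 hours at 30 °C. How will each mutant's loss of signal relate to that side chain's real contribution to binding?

Comparing each mutant with wild type assumes that only one contact differs, so I would first ask whether the fold changes too. An 88-residue protein has a small core, and even exposed aromatics can contribute to packing. However, a mutation would have to consume most of the folding stability to remove most of the active bait. Surface substitutions usually cost roughly 1 kcal/mol or less, against several for a typical folded domain, so widespread unfolding is unlikely. Bait abundance could still differ, which an anti-Myc blot would reveal, although it would not prove folding.

Next is whether dividing by wild type cancels the reporter's behaviour. It removes shared scale factors, provided you correct for cell density and the enzyme reaction stays linear, but it cannot remove curvature between affinity and transcription. If wild type nearly saturates the reporter, a severalfold affinity loss may barely show, while mutants near background will look alike despite different affinities. This matters for modest effects and fine ranking, but should not manufacture a large loss.

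Finally, K57E asks a different question from the alanine substitutions. It removes a positive charge and introduces a negative one, so repulsion could exaggerate what the lysine normally provides. K57A would separate these effects.

I would expect the signal to be a sound, coarse guide to which residues matter. Large losses from normally expressed baits most likely mark real contributions to PACRG binding, especially if they cluster on one face while substitutions elsewhere are tolerated. Subtract each bait's empty-prey background and group the mutants as strongly impaired, intermediate or near wild type. Do not read a 90% signal loss as 90% of the binding energy, or an unchanged signal as no contribution. Energies would require affinity measurements with purified proteins.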